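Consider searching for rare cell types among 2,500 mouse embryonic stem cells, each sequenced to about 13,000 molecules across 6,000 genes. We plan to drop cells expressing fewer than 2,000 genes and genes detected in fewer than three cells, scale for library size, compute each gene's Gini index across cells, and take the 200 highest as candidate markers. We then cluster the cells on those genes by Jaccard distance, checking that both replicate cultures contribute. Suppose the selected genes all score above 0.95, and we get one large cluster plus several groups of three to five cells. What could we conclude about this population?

We could not yet conclude that it contains rare cell types. The difficulty is that the raw Gini index rewards sparse detection. A weak gene seen once in each of 25 random cells scores about 0.99, just like a true marker of 25 cells. At this depth such genes are plentiful, and our three-cell filter retains them, so they will probably dominate the top 200. Cells sharing one or two stray counts can then form tiny Jaccard clusters, and both cultures would contribute by chance. We should select genes whose Gini exceeds the trend for their expression level, recluster, and trust groups that strongly coexpress several markers beyond what shuffled counts produce.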